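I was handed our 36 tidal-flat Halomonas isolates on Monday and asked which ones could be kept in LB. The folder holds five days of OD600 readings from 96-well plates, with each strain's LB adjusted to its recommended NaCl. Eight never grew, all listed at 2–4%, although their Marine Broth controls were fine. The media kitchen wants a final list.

My first thought is magnesium, but what have these wells actually shown? Each strain failed at one salt level, borrowed from another medium. Salt requirements move with the base and often run higher in LB, so I can't yet call anything nutritionally demanding.

I'll make unsupplemented LB at 8% total NaCl my default, with 2% alongside as a fallback. I'd expect most of the eight to recover, and I'll subculture those to be sure. Only strains failing at their listed level, 2% and 8% will stay on the Marine Broth list.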